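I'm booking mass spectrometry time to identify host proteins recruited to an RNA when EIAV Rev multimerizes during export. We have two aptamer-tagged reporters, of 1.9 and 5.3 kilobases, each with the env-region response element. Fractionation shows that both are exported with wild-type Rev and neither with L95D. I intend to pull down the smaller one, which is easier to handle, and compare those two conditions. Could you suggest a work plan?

Hold the booking until you have replaced that mutant. L95D is defective in nuclear localization as well as multimerization, so your hits could simply reflect whether Rev was in the nucleus. Its failure on both reporters does not show that either needs multimers.

1. Make E109K your main comparison, because its normal localization makes differences easier to assign. It does retain some self-association. For a harsher test, add L95D carrying a C-terminal SV40 nuclear localization signal, accepting that its localization and activity recover incompletely.

2. Stain for each protein, and confirm weakened self-association by co-precipitating two differently tagged versions.

3. Redo the fractionation over a range of Rev doses, with wild-type and Rev-free samples. Quantify total RNA as well as both fractions, since poor export can deplete your bait.

4. Choose the bait from those results. Reliance on multimers generally rises with length, so E109K may export your smaller RNA almost normally while struggling with the larger. If so, pull down the larger and keep the smaller as a tolerant control. If both fail, troubleshoot the protein first.

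Treat the eventual hits as candidates for that particular RNA.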